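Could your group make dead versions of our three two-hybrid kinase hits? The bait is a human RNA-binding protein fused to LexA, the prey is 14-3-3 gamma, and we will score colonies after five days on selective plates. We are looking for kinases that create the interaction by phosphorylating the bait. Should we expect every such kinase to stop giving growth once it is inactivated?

That depends on whether the cells have another way to grow, because a selection accepts any mechanism that meets its demand. Salmonella required to send a resistance enzyme out through the flagellar apparatus often turn out to use an altered general secretion pore instead.

Your cells may have one. Many kinases bind 14-3-3, and some probably span prey and bait without catalysis. A true bait kinase could thus keep giving colonies when dead, and be wrongly crossed off.

We can make the mutants, but label any that grow "activity not required in yeast; phosphorylation undetermined". Then test all three hits in mammalian cells against their dead forms and empty vector, with similar expression. Go forward with those that reproducibly increase both phosphoprotein signal per unit of bait and the fraction of bait binding immobilized 14-3-3.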